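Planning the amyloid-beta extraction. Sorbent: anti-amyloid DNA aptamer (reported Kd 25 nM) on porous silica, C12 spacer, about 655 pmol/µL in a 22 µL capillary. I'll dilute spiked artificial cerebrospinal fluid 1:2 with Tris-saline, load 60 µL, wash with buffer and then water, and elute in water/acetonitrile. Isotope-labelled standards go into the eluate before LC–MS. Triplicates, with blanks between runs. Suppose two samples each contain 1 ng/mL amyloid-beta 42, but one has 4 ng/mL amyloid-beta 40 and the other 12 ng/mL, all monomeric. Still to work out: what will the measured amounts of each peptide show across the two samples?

Let's put sites on one side of the board and peptide on the other, since extra amyloid-beta 40 could in principle displace 42. We have 655 pmol/µL times 22 µL, or about 14 nmol of aptamer. Taking the dilution as twofold, we load 30 µL of original sample, containing about 7 fmol of 42 and either 28 or 83 fmol of 40. Sites outnumber peptide by more than 100,000 to one. Even if only 1% are functional, competition is negligible.

Could we lose peptide because its concentration is below the Kd? Capture here depends on the aptamer concentration, nominally 655 µM, which is roughly 26,000 times the Kd. Loading fewer than three capillary volumes should therefore give little breakthrough, and each peptide binds independently.

Next, we add the standards after elution, so they correct for ionisation but miss losses to tubing, the water wash or incomplete elution. Those losses could be appreciable, especially for the stickier 42. To distort our comparison, though, they would have to change between samples, and with the same matrix and only nanomolar monomer, we expect about the same fractional recovery in both.

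So we should measure essentially the same amyloid-beta 42 in both samples and about three times as much 40 in the second. At full recovery, that means 30 pg of 42 in each, with 120 and 360 pg of 40. Actual amounts will probably be somewhat lower, but the 42/40 ratio will still fall threefold, nominally from 0.25 to 0.083.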